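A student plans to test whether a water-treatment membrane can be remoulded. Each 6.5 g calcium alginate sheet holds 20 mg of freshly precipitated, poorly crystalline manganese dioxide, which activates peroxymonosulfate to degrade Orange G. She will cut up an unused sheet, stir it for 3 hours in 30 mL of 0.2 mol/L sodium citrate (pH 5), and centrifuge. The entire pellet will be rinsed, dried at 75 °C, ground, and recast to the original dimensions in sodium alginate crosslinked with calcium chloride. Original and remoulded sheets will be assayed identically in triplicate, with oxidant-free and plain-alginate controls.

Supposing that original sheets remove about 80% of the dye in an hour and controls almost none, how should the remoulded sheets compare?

Recovery by centrifugation requires the manganese dioxide to stay solid while the gel dissolves. The bath supplies 6 mmol of citrate. A 6.5 g wet sheet, assuming a few percent alginate, contains roughly 0.5–1 mmol of calcium, so about 5 mmol of citrate remains after the crosslinks are stripped. The 20 mg of oxide is only 0.23 mmol, leaving citrate in roughly twentyfold excess.

Citrate is a reductant as well as a chelator. In mildly acidic solution it adsorbs to manganese dioxide, undergoes oxidative decarboxylation and releases manganese as soluble Mn(II) and Mn(III) complexes. Complete reduction needs at most about 0.23 mmol of citrate and under 1 mmol of protons, which this buffer readily supplies. Solubility offers no limit either, since all the manganese would amount to only about 8 mmol/L in excess ligand.

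That leaves the rate. Coarse, crystalline oxide might largely survive, but a fresh, poorly crystalline precipitate has a large reactive surface and should dissolve over roughly tens of minutes to hours. This overlaps with the time needed to dissolve the gel, which is itself freely permeable to citrate. Three hours is likely to remove most of the oxide, and keeping the entire pellet cannot save manganese discarded in the supernatant. Drying at 75 °C might aggregate any survivors, but that is a much smaller effect.

The remoulded sheets should therefore remove far less than 80% of the dye, probably approaching the plain-alginate controls, with the exact residue depending on the dissolution rate. Fading of the brown suspension, a scant pale pellet and manganese in the supernatant would confirm that the catalyst was lost during recovery. A fairer test would release the oxide with a non-reducing agent such as sodium carbonate, allowing for calcium carbonate in the pellet, and compare sheets at equal measured manganese loading.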